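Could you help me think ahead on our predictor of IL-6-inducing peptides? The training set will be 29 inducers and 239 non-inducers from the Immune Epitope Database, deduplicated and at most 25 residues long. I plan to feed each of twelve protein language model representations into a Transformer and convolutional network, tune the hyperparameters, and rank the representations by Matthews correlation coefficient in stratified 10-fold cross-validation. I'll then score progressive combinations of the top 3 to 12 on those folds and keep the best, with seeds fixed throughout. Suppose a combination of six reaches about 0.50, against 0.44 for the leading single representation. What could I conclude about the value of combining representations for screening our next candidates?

You could conclude that the six-representation combination is worth testing, but not that combining improves prediction on new peptides. A gain of 0.06 could easily come from your selection procedure, and both scores are probably optimistic.

The question is whether reusing the same folds for tuning, ranking and combining could produce a gap that large. With thousands of positives it might matter little, but you have 29, or about three per fold. As a rough illustration, finding 14 inducers with 12 false positives gives a pooled Matthews coefficient of about 0.45. Finding 16 with the same false positives gives about 0.51. Your whole improvement therefore amounts to around two peptides.

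Keeping the best of ten combinations, each built from representations already favoured on those peptides, gives ample opportunity to gain two by chance. The leading single representation also benefits from being the best of twelve, but the combination gets a further round of selection, so you can't assume that the biases cancel. Fixed seeds simply make the same luck repeatable.

I would use nested cross-validation, doing all tuning, ranking and choice of combination size within each outer training set. Then compare the selected single model and the selected combination on the untouched outer folds, pooling predictions and repeating over several splits. Keep similar or overlapping peptides in the same fold, since deduplication leaves close relatives behind. Look at the paired difference and at precision among the number of candidates you can afford to assay, expecting wide uncertainty in both.

If the advantage persists across splits, using the combination is reasonable. Otherwise, the single representation is the cheaper choice. Either way, freeze both models before your next screen and assay the top picks from each, which will give you an independent comparison.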